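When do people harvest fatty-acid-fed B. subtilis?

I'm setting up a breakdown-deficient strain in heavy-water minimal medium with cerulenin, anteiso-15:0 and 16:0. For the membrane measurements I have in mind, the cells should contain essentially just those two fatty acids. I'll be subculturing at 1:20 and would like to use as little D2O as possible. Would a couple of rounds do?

Check every round by GC/MS, time its regrowth, and harvest when unsupplied native chains are below your tolerance and growth has settled. Although two rounds dilute the original lipid 400-fold, the cells may still be unready. The supplied chains do take over, but clearance and adjustment to feeding are said to need five to eight rounds altogether.

Verify inhibition in a parallel flask given cerulenin but no fatty acids, restarting with freshly titrated drug if it grows. To save D2O, keep the early cultures small and buy enough for eight rounds.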